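A psychologist would naturally assume that a stressful mock interview will set volunteers brooding on a second visit as it did on the first. Yet it can fail to, although their hearts still race, possibly because the novelty has gone. More generally, a challenge can remain in force while one response to it wears away.

Exercise.

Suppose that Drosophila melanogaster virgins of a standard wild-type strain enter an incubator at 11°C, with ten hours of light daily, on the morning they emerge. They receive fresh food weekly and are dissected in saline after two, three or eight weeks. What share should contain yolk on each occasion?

Solution. The winter conditions correspond to the interview, and ovarian arrest to the brooding. A steady thermometer, like a racing heart, cannot certify the response of interest. Anyone predicting that eight weeks gives the deepest arrest will expect too little yolk, and may blame the incubator.

The match is imperfect, since the flies face one unbroken exposure and their arrest takes time to develop. Simply choosing the earliest date will not work.

Expect yolk in roughly half at one to two weeks, under a tenth near three, and about half again at six to nine, with no rewarming. Early yolk is probably resorbed before arrest weakens. These are planning figures, and the brief window of deep arrest must be found for each strain. Add weeks 0, 1, 4, 6 and 9, scoring four groups of ten each time.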